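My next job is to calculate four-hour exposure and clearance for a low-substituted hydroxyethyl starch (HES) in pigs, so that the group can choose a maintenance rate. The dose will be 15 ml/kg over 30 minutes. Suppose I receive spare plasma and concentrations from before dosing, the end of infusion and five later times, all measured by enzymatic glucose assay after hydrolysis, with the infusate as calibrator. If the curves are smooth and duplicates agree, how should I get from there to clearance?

An enzymatic HES result reflects only the unsubstituted glucose in the hydrolysate. It reads low whenever the sample's degree of substitution exceeds the calibrator's, however good the duplicates look. In pigs dosed this way, it can sit about a fifth under total glucose when infusion ends, and a gap remains four hours later. Early cleavage and loss of lightly substituted starch is the likely cause.

That puts my whole area under the curve at risk, peak included. An area a fifth too small makes clearance a quarter too large, and the maintenance rate inherits the error. Forcing two assays to agree at the first post-infusion point would only hide the gap.

I want total glucose at every time. Its better accuracy is an inference from its counting substituted units too, so I'll include controls.

1. I'll process the spare plasma alongside infusate standards and fresh cold spikes covering the same concentrations. Each 1 ml gets 60 minutes of boiling with 0.5 ml of 35% KOH, then 12 ml absolute ethanol, 60 minutes on ice and 60 minutes at 3000 rpm.
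2. Pellets get 50 minutes of boiling in 5 ml of 2N HCl, followed by cooling, 5 ml of 2N NaOH and filtration.
3. Under the hood, I'll boil 0.5 ml of each hydrolysate for 20 minutes with 5 ml of 0.6 M o-toluidine in acetic acid, then cool and read at 405 nm.
4. I'll read spikes and pre-dose blanks by both assays, since nonlinearity or interference could contribute to a gap. Divergent spikes or high blanks must be fixed first.
5. I'll integrate from the start of infusion for exposure, then calculate clearance as dose divided by the area extrapolated to infinity, stating how much is extrapolated.

I'll base the maintenance rate on the total-glucose curves.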